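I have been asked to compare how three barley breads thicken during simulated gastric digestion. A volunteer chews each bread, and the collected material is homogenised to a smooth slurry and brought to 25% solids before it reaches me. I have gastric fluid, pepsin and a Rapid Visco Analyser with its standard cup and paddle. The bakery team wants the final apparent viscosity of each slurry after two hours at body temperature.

My first question is whether the ordinary cup will mix these samples. It can fail with an intact chewed bolus, which sits as a cohesive lump in thin liquid and travels around with the paddle. That calls for three thin vertical wall baffles, leaving a gap of about 1 mm, so that the lump has something to break against.

These samples have already been homogenised. There is no lump to carry around, and the paddle will act on the whole slurry from the start. Baffles would alter the calibrated geometry for no benefit, so I will use the cup as supplied.

I will dilute each slurry 1:1 with gastric fluid containing pepsin and enough acid for pH 3, giving about 25 ml at 12.5% solids. Each run will last 120 minutes at 37 °C and 120 rpm, with a reading every second. I will run the breads in triplicate, in random order, and compare their final apparent viscosities. My report will state that the values describe homogenised digests.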